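Anyone reading a protein blot would expect antibodies against a subunit to find the precursor that contains it. Yet pooled antibodies to HIV's gp41 can stain the free subunit and miss its apparent precursor, for unknown reasons. The protein then seems more completely processed than it is.

In bacterial typing, three DNA markers identify the main Western livestock lineage of Staphylococcus aureus CC398. They fail to flag a separate animal lineage in China, so surveys there can undercount livestock strains. The common pattern is that success with one form guarantees nothing about another.

**Worked case.**

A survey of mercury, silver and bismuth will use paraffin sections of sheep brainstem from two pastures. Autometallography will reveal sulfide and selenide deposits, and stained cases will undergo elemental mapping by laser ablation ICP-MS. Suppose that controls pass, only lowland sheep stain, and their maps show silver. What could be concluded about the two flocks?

One group is being judged solely by a form-dependent signal, and with such signals a difference in form can pass for a difference in amount. Inorganic deposits stand where the free subunit and Western lineage did. Upland sheep might hold other compounds and be wrongly reported as unexposed.

They can be said only to lack stainable deposits. In human locus ceruleus, on limited evidence, more than half of cases negative by this very sensitive stain show metal on ablation, generally silver, probably for reasons of chemical form. Whether sheep behave similarly must be checked by mapping both flocks in full, with neither method acting as a screen. The lowland grains also remain unidentified, since maps supply only candidates. Pretreat adjacent sections with potassium cyanide, following cyanide safety procedures, and restain. Loss of grains supports silver, while persistence indicates mercury or bismuth.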